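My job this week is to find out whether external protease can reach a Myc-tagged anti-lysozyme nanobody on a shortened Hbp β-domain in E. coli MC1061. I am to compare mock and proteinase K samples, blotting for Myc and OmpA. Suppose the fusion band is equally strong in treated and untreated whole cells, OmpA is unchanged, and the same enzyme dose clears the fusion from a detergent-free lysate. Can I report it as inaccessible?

I first wonder whether I need a SurA blot. With nanobody-autotransporter fusions in this strain, whole-cell digestion can take nearly half of that periplasmic chaperone while OmpA looks fine. That matters when a fusion band shrinks and someone wants to credit the loss to surface exposure. The loss then has to clearly exceed that of a soluble periplasmic protein.

Here the band doesn't shrink. Protease getting into the periplasm could only add to the digestion, and I have no digestion to account for. Whatever SurA did, the fusion would still have been out of reach. The lysate deals with the other obvious worry, because it shows that the enzyme is active and can cut this protein. The ordinary procedure will do.

1. I'll wash the induced cells and divide them into two equal portions, keeping a third to break by sonication without detergent.
2. I'll give one whole-cell portion 100 µg/ml proteinase K and the other buffer, for 30 minutes at 37 °C.
3. I'll run mock and digested lysate alongside, with the same enzyme stock, buffer and cell equivalents.
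4. I'll stop everything with PMSF before adding sample buffer, so that the protease cannot act while the cells are being dissolved.
5. I'll load equal amounts and probe for Myc and OmpA, using unsaturated exposures so that a real decrease would show.
6. I'll divide each digested signal by its mock signal and check that the pattern holds in independent cultures.

My wording only needs to match the question. Protection doesn't tell me whether the nanobody sits in the periplasm, lies in an aggregate or is shielded in some other way, and I haven't been asked to decide that. Given those readings, I'll skip SurA and report that the fusion is inaccessible to external proteinase K in whole cells under these conditions.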